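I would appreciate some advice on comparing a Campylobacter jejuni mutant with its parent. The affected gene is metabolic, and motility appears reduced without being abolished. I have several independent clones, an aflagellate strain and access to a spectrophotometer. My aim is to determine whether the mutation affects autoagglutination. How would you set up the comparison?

Most people let the cells settle in phosphate-buffered saline, but a partial flagellar defect can go unnoticed there, even when the aflagellate control behaves perfectly. Plain Mueller-Hinton broth can miss it too.

I would build your comparison around Mueller-Hinton broth supplemented to 0.002% Tween-20. From overnight plates, bring each strain to OD600 1.0 in the broth and fill triplicate glass tubes with 5 mL, adding 10 µL of 1% Tween-20 apiece. Measure the upper 1 mL right away, then let the remainder stand on the bench. Sample the upper 1 mL at 24 and 48 hours, and express each drop in OD as a percentage of the starting value. Base your conclusion on 24 hours, since a slower mutant may catch up by the second day.

These conditions are not established across genes or strain backgrounds, so include saline and unsupplemented broth in your pilot and report all three. Repeat under fixed conditions with new cultures. Back up the outcome with complementation, flagellar counts and swimming in 0.4% Mueller-Hinton agar.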